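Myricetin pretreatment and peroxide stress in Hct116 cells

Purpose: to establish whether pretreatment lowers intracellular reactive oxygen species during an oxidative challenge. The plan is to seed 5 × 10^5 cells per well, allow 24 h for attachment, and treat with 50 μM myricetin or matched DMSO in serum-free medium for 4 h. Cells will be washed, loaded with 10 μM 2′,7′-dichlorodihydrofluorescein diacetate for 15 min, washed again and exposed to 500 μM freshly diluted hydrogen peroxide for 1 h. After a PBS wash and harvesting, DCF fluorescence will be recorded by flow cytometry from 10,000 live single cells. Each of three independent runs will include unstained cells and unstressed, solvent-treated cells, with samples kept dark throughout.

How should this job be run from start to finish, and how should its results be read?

If this experiment falsely showed protection, the likeliest unseen step would be myricetin remaining in the cells and altering the readout, since neither control contains it. Optical quenching is one candidate, but myricetin absorbs mainly near 370 nm, far from excitation at 488 nm and emission near 525 nm. Collisional quenching would need roughly millimolar free compound beside the dye, which is unlikely after a 50 μM treatment and repeated washes. Those washes also largely exclude destruction of peroxide in the medium.

Retained myricetin could also chelate the iron that helps peroxide oxidise the probe. That is plausible, but it would itself reduce radical formation, so it limits claims about mechanism without making the protection false.

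The plan can therefore run as written. Seed, attach for 24 hours, pretreat for four hours with freshly diluted myricetin, wash, load for 15 minutes, wash and challenge for one hour in the same pyruvate-free medium throughout. Include solvent plus peroxide as the main comparator, and preferably myricetin without peroxide. Harvest with identical timing, keep samples cold and dark, and acquire promptly at fixed settings, recording the fraction excluded as dead. Subtract unstained fluorescence from each median and normalise to solvent plus peroxide within each run. Provided peroxide clearly raises the signal, a consistent reduction with similar viability means that pretreatment lowers intracellular oxidant activity during the challenge. It does not measure hydrogen peroxide specifically or distinguish scavenging, chelation and induced defences.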